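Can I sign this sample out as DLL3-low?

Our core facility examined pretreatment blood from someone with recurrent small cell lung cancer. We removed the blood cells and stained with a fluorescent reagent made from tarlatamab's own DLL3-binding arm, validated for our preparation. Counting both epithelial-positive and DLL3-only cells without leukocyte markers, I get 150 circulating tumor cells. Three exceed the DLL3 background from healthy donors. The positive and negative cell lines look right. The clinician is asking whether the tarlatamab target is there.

Yes, you can report it as low.

The time to hold back is when plentiful tumor cells are negative with an antibody against DLL3's cytoplasmic tail. Limited evidence suggests that altered splicing can remove that epitope while preserving the extracellular site the drug uses. That situation calls for an extracellular stain and transcript sequencing.

Your reagent is the drug's own binding arm, so it already tests the site in question. You do not need those extra checks.

You have also counted the right cells and set background properly. Divide 3 by 150 to get 2%. The provisional 25% cutoff needs revalidation with your reagent before you use it to predict benefit, so give the actual fraction. I would write, "The tarlatamab-binding epitope was detected on 3 of 150 circulating tumor cells (2%), consistent with low target expression in this sample."

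Add that very faint expression and unsampled tumor sites remain outside the assay's reach. The finding is unfavorable on average, though it should not decide treatment by itself.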